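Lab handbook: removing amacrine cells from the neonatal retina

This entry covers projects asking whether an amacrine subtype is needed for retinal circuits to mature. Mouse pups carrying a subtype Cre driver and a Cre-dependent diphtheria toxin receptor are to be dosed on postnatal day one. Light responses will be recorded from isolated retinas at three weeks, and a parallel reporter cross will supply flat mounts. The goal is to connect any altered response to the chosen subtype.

Steps 1 and 2 are required for every driver, because the interpretation of the recordings rests on them.

1. Prepare reporter retinas on day one as well as at three weeks, and note even barely visible cells. A mature pattern can understate an early lesion. This happens in somatosensory cortex with Slc6a4-Cre (208Ito), where layer 6 loses its slight newborn fluorescence within a week, and dosing at birth removes about half its marker-positive neurons. Our retinal lines may differ, so look at each one.

2. Count all cell types labeled at either time. Use independent markers and equal-sized fields at matched distances from the optic nerve head, since density varies across the retina. Enter 100 × ablated count / control count in the project record. Use Cre-negative littermates given the same dose, which accounts for effects of the injection itself. Some labeled types may prove unharmed.

3. Follow up any unexpected shortage with receptor staining on day one. This shows whether the cells could have been hit directly, though losing their synaptic partners might also affect their survival or markers. Collect separate pups daily for a cell-death stain to find when the loss occurs. Trust the remaining cell numbers over this series, because death can escape even daily sampling.

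4. If more than one type is depleted, remove the intended subtype without using the driver. A phenotype that returns is less likely to be a quirk of the line. Local delivery of the receptor is worth trying where a selective promoter exists. With patchy delivery, compare the direction of the change and leave its magnitude aside.

5. Remove the unintended type on its own, since it may be enough to alter light responses. Verify that it is depleted about as much as in the original cross, because a milder lesion could give false reassurance.

When writing up, describe a lesion as subtype-specific only once the other cells labeled on day one have been counted and found intact.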